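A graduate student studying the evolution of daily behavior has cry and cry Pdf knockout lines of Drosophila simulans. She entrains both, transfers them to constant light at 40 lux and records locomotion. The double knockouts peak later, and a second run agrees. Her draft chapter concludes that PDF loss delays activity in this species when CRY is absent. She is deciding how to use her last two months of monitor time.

Most people would first add more flies under the same lamps.

**1. Why would that leave her conclusion untested?**

It only sharpens the answer at 40 lux. In D. melanogaster lacking CRY and PDF, brightness can turn an apparent delay into an advance, although cry controls barely move. Whether D. simulans behaves this way is not established, so she must check.

**2. How should she check?**

She should run about 30 flies per line at each of 30, 300 and 1,000 lux, with matched entrainment and temperature, and then repeat the series. Nine days of recording provide period and rhythmicity, but phase should come from a cosine fitted on day two, because the rhythms may fade. Using circular means, she calculates ((double knockout − control + 12) mod 24) − 12 and bootstraps flies to test for change across intensities.

**3. What may she conclude?**

Consistently positive differences support delayed activity across that range. Until then, she can say that activity peaked later at 40 lux, adding that brighter light might remove or reverse the difference.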